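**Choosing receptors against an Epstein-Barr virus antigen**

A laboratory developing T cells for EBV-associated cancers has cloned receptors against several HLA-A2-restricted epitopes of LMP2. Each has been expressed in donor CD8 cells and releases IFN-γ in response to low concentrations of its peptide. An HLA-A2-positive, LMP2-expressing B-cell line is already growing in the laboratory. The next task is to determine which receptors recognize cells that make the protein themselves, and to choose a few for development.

The conventional screen keeps only receptors that respond to the available line, but this can wrongly eliminate every candidate against an epitope. A cell may display one part of a protein well and another poorly. Peptide pulsing skips processing, and controls against other epitopes cannot expose the gap.

Hepatitis B offers a precedent: a receptor against envelope S172 can ignore HepG2.2.15 yet recognize a HepG2 line richer in envelope, or HLA-A2-positive HeLa transfected with S. That evidence is narrow, and its relevance to LMP2 needs checking.

1. **Vary both antigen level and cell background from the outset.** Alongside the B-cell line, use an unrelated HLA-A2-positive epithelial line expressing full-length LMP2 at low and high levels. Confirm that the epitopes match, and include antigen-negative counterparts of both backgrounds.
2. Titrate TCR-positive effectors from 1:1 to 1:50 against targets. Measure IFN-γ and viability after an interval suited to each line.
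3. Accept a target as informative for an epitope only when some receptor against that epitope responds antigen-specifically. If none does, raise expression and try another background.
4. **Reject a receptor for nonrecognition only on an informative target.** Also reject any that attacks antigen-negative cells.
5. Rank the remainder within each epitope. CD8 peptide curves may overlap, so test purified, transduced CD4 cells for coreceptor independence. Rely on function over multimer staining.
6. Confirm finalists on HLA-matched, EBV-positive tumor cells. Transfectants establish only that processing is possible, and no line proves presentation in patients.

Disagreement between targets may reflect scarce antigen combined with modest receptor avidity, although cell type may contribute. To distinguish these explanations, vary LMP2 expression within one background, then compare the same construct in both backgrounds at similar antigen and HLA levels.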